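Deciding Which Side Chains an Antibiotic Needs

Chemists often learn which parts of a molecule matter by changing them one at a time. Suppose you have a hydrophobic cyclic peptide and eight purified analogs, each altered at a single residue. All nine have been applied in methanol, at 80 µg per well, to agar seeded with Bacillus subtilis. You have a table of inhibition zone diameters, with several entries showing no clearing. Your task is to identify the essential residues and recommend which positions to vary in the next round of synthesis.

Most people would begin by ranking the diameters and calling a residue essential wherever its replacement abolishes the zone. That assumes zones grow with dose, or at worst level off when solubility runs out. Yet a hydrophobic peptide can give its largest zone at a low dose and none at ten times that amount. An analog that is blank at 80 µg might inhibit well at 4 µg, so the table cannot yet identify essential residues. Proceed as follows.

1. Test the parent at 0.05, 0.5, 5, 50 and 100 µg per well, with a solvent control. Hold the volume constant and record concentration as mass divided by volume.
2. Add roughly twofold steps on both sides of its best dose, particularly between the highest active dose and the next blank.
3. Space wells to accommodate the largest pilot zone plus a margin. That zone may belong to a middle dose.
4. Compare the analogs near the parent's best dose. Above all, run the entire range before declaring any analog inactive.
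5. Repeat blank high doses beside an active dilution of the same stock. If only the dilution inhibits, neither degraded stock nor an insensitive lawn explains the blank.
6. Plot every result and tabulate each compound's lowest active, best and highest active doses. Never fit a rising or saturating curve through a decline.
7. Provisionally mark a residue as important when its replacement weakens or removes activity across the range. Positions that tolerate replacement are candidates for further variation.

If zones decline, look for precipitate and read every concentration of a broth dilution series. Continued inhibition at high concentrations in broth would suggest poor delivery through agar, although these checks are not validated diagnostics.

Evidence for the effect is limited, and its cause and frequency are unknown. Wherever your own zones rise steadily, standard analysis applies within the tested range.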